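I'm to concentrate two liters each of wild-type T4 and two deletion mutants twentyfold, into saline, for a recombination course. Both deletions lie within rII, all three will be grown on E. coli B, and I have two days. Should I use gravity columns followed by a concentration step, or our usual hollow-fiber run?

Sending mutants through a wild-type process gives me pause, because a part that seems unnecessary at rest can become essential under strain. T4 heads lacking both gp24 and Hoc can lose infectivity in hollow fibers, perhaps through lost reinforcement.

But that requires a structurally different particle. The rII genes act inside the infected cell and encode no part of the head. My mutants have wild-type capsids, with both proteins in place, and hollow fiber is a reasonable method for those. Columns would mean many runs, and would dilute stocks that I need concentrated.

I'll use the cartridge for all three at our normal settings, clean it between strains, and titer the finished stocks as always.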